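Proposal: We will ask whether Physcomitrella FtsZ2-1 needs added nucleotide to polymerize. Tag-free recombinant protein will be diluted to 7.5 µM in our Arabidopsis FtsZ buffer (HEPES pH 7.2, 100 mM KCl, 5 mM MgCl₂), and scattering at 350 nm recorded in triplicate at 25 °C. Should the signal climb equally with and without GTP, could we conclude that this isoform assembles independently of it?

Review: The conditions here were chosen for one protein and are being applied to its relative, with a readout that responds to any large particle. Relatives can share a function without sharing the conditions in which they stay dissolved. When a borrowed buffer doesn't suit, the protein clumps, and the instrument reports clumping just as it would ordered growth.

In this aim the buffer comes from Arabidopsis, and the particles would very likely be aggregates of the moss protein. They need no GTP to form, so both traces would rise, and you would be describing a precipitate as a new mode of assembly.

Recombinant Physcomitrella FtsZ2-1, like FtsZ1-2, aggregates at neutral pH and when KCl is raised, for reasons that are unknown. Imitating the stroma is no better a starting point. Please keep the protein in glycine at pH 9.5 from lysis, and move the assay to 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Set the pH with KOH, since sodium inhibits activity. Start with 5 mM GTP and retain your control without it. After five to ten minutes, examine both samples by negative staining, and call the signal assembly only if thin, mostly curved filaments appear with GTP and are absent without it.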